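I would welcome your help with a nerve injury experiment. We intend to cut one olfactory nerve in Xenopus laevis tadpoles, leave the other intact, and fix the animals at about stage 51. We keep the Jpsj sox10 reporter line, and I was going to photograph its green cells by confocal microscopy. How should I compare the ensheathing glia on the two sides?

A quick look at GFP could persuade you that neither nerve has much of a sheath. At stages 48–52, this line labels only a few round, mostly superficial cells in cut and intact nerves alike, and anti-GFP may not improve matters. Vimentin reveals about 300 fusiform cells per nerve, wrapped around bundles at every depth. My bet is that those are your ensheathing glia, give or take some fibroblasts. I couldn't tell you what the round ones are.

Here is one workable route. Three days before fixation, label the axons by electroporating 10 kDa fluorescent dextran into the nasal cavities. Give six 15 V, 25 ms pulses of alternating polarity at 2 Hz.

Fix for an hour in 4% formaldehyde at room temperature, and cut horizontal slices 300 µm thick. Permeabilize with 0.2% Triton X-100 and block for an hour in 2% normal goat serum. Apply mouse anti-vimentin 14h7 at 1:250 for two nights at 4°C, followed by secondary antibody at 1:250 overnight.

Take stacks through both nerves and reslice them into cross-sections to see whether the stained processes encircle axons. Stop counting at the bulb, because its radial glia also contain vimentin.

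Experience varies from lab to lab, so build a check into your first run. Co-stain three or four dextran-labeled nerves for vimentin and GFP, using an anti-GFP raised in something other than mouse, and include tissue you know is GFP-positive. If the wrapping cells lack GFP, test endogenous Sox10 before calling them Sox10-negative. One suspicion is that the reporter marks only precursors, and another is that the transgene is off or faint in cells that do make Sox10.

If most wrapping cells prove green in your hands, you can use the reporter. Otherwise, compare the cut and intact sides with vimentin.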